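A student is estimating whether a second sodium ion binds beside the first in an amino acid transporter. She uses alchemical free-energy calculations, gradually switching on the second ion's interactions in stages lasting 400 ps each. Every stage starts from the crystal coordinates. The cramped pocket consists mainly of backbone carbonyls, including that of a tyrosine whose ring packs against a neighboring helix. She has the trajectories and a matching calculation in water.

**1. Why might good overlap between stages accompany a wrong answer?**

Turning the tyrosine side chain can shift its carbonyl, although the ring never contacts sodium. Its preferred rotamer may change as the ion appears. If flips are infrequent, the stages sample the wrong proportions, and a stable ion pair can look unbound. Energy overlap does not test those proportions.

**2. What should she calculate?**

She should trace χ1 and the other pocket torsions through every stage, since the tyrosine is only a candidate. For a slow or occupancy-dependent torsion, she repeats the whole insertion in each rotamer, keeping one flip-preventing restraint throughout and analyzing each series alone. She then umbrella-samples that torsion with zero, one and two ions bound, starting from each rotamer to test convergence. The insertions give conditional affinities, and the profiles give the populations needed to weight them.

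**3. How can she verify the outcome?**

She can close the thermodynamic cycle. After restraint corrections, ΔGbind(B) − ΔGbind(A) for rotamers A and B must equal the change in G(B) − G(A) on adding the second ion. A mismatch beyond uncertainty suggests inadequate sampling.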